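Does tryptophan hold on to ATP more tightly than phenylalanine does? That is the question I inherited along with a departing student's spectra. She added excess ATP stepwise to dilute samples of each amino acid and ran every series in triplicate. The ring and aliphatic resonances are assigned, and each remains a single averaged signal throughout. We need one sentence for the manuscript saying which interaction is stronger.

That sentence has to hold whichever resonance a reader looks at. The two rings have no truly equivalent probe, and comparing one peak from each could produce either answer.

My plan starts with a separate fit for each resolved, nonexchanging proton: shift change = Δδmax·[ATP]/(Kd + [ATP]). Plotting log Kd against the largest observed shift change will show whether the strong, saturating responses agree. Scatter among faint or nearly linear responses would be unsurprising, and it is why I won't take a simple mean.

If the strong responses agree, each amino acid gets one jointly fitted Kd, with amplitudes free for each proton, intervals from the triplicates, and the proton range alongside. If intervals for their log Kd differences exclude zero, or the joint fit leaves patterned residuals in those curves, I should suspect a conflict. I would then examine pH, metal binding and reference drift, and report conflicting protons individually.

I will write "binds more tightly" only if the order survives deleting each proton in turn. Otherwise, the sentence names the proton it depends on. Joint fitting remains unproven for amino acids with nucleotides, so I will also request a measurement by another technique.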